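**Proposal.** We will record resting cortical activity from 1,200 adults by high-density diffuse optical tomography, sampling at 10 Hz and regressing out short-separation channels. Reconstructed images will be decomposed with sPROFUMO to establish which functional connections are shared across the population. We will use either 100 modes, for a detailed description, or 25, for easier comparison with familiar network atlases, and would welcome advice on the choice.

**Review.** Scalp blood flow is the customary objection to optical work, but your short-separation regression addresses it.

My concern is that the smaller option appoints a single representative for something internally diverse. The diversity stays in the data, and the fit has to book it under other headings. Wastewater surveillance shows this clearly: allow only one reference per viral lineage, and unlisted mutations get explained as contributions from lineages that are absent.

Here the representative is a network's time course, and the other headings are its connections. You could obtain spurious edges that differ among participants, and underestimate what the population shares.

I would provisionally choose 100. In large fMRI cohorts, connectivity at 100–150 modes is sparser and markedly more similar between people than at 25, even with short recordings. The probable explanation is that distinct subcomponents receive overlapping modes of their own. The broad networks are retained too, so your atlas comparison should remain possible. Optical images are coarser, however, and may not support so many modes.

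Please run 25 as a benchmark, and state how many non-empty, non-artefactual modes each fit retains at group and subject level. Classic PROFUMO can lose all but about 40, and naming sPROFUMO does not settle the matter. Pair the maps one to one across fits, keeping the unmatched modes too. Then compute partial correlations with Tikhonov regularisation, starting at 0.01, apply Fisher's transform, and correlate the edges between participants. If the benefit carries over, the larger fit should be both sparser and more consistent.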